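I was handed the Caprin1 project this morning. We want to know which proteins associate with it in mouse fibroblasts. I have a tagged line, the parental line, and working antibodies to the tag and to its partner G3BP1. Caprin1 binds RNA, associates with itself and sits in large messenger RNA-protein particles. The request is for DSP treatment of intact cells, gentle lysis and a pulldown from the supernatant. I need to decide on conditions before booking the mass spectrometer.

I should pencil in 10 µM DSP and test from 0.5 to 100 µM before growing the large batch. The familiar millimolar recipe could stitch Caprin1 particles into something that sediments, and I would throw my bait out with the debris. An FMRP fragment can be largely insoluble at 0.5–1 mM yet stay in solution at 1–10 µM. Even going down to 50 µM would miss a window like that. I don't know that Caprin1 behaves the same way, so the pilot has to tell me.

I need eight dishes at matched density and volume, for 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. On the day, I'll make 10 mM DSP in dry DMSO, which is 4.04 mg/mL, and prepare a 100× stock for each dose. I'll wash the cells, treat them in PBS for 30 minutes at room temperature, and stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes. My lysis buffer will be 25 mM Tris, pH 7.4, with 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol.

I must keep the pellets. Equal cell equivalents of pellet and supernatant will go on reducing blots for Caprin1 and G3BP1, and I'll graph pellet over soluble signal against dose. I want the highest dose before either curve lifts clearly above the untreated value. If one lifts at 0.5 µM, I'll extend the series downward.

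A dose that did nothing would also pass that test. I'll therefore check for slower bands without reducing agent and see whether more G3BP1 comes down than without DSP.

For the real run, I'll use more dishes under the same conditions, verify bait enrichment, and submit at least three replicates alongside identically crosslinked parental cells. My report should say that hits may be indirect or held together by RNA. If we change the bait, its expression or the buffer, I'll titrate again.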